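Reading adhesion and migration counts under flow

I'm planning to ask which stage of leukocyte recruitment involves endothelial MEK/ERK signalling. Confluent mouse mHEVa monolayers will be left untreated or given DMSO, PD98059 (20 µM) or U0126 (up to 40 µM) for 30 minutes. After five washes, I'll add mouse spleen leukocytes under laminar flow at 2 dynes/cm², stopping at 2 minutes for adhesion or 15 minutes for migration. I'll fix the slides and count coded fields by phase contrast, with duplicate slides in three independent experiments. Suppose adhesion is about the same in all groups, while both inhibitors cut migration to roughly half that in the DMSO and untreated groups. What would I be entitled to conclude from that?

Let's follow an endothelial cell through the experiment. It spends 30 minutes with MEK inhibited, is washed five times, and then meets leukocytes in drug-free flow. Both inhibitors are reversible, so its ERK signalling may begin to recover. Could adhesion look normal simply because the drug has gone? We measure adhesion at 2 minutes, when inhibition should be strongest, and still see an effect on migration at 15 minutes. With the same handling before both assays, recovery is a poor explanation for that pattern, although it could make us underestimate the migration effect.

Now let's follow a leukocyte. It arrives untreated, attaches, crawls and crosses. Could it pick up enough leftover inhibitor to stall? After five washes, with flow diluting whatever seeps from a thin monolayer, an active dose is unlikely.

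Finally, might the endothelial cell just be unwell, or inhibited at another target? Normal adhesion argues against gross damage, and matching results from two structurally different compounds favour MEK. Both can also affect MEK5, so we would want a knockdown for definitive assignment, but MEK1/2 remains the likeliest target.

We can therefore conclude that endothelial MEK/ERK signalling contributes to a step after initial adhesion, leading to transmigration, while early adhesion is not detectably affected under these conditions. We cannot separate sustained attachment, crawling and junctional passage with these two endpoints. Nor can we call the remaining half of migration MEK-independent, because inhibition may be partial or fading.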